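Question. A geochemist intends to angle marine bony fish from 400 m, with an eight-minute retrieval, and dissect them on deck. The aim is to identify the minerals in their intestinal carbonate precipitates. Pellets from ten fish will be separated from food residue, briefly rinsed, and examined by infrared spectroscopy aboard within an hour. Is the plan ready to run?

Model answer. Unstable minerals can recrystallise in storage, but these will be analysed almost at once. A subtler issue is that retrieval itself may mix the outside medium into the material being sampled, which matters whenever the measured property changes on mixing. A rapid ascent probably drives seawater into a fish's intestine, raising anterior Na⁺, Cl⁻ and osmolality and lowering Mg²⁺. Anyone studying resting fluid could mistake that for an absorption gradient, and would need fish recovered at bottom temperature.

The geochemist, however, is asking about solids that have already formed. Seawater may well reach them, but their mineral composition does not differ detectably between freshly landed and recovered fish. Deck sampling therefore appears adequate for this purpose. The plan can run as written, with pellets collected on landing and no holding period.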